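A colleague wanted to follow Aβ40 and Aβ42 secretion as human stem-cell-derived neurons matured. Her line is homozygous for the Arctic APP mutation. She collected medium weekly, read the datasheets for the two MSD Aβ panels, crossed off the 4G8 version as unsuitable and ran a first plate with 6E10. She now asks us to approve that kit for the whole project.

Run both kits on serial dilutions of the same pooled medium before approving either. For each peptide, prefer whichever quantifies the most dilute sample with sound linearity and spike recovery. Arctic does fall within the 4G8 epitope, but that cannot establish which kit detects more. Limited evidence actually favors 4G8 in young Arctic mouse brain, although culture medium needs its own test. The mutation is a reason to doubt absolute values, so use Arctic peptide calibrators if she needs true concentrations.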